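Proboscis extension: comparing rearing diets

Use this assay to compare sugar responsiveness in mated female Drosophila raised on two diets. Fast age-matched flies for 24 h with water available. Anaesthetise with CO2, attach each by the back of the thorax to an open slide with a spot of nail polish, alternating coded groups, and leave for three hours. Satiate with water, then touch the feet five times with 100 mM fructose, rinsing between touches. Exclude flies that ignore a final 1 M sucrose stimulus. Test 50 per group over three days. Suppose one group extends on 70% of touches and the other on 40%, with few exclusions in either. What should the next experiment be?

Before we build on 70% versus 40%, let's ask whether mounting could have produced it. Nail polish releases solvents that could irritate or sedate a fly. But we have one small spot, an open slide and three hours for evaporation and CO2 recovery, with the groups alternated. To create a 30-point gap, the residue would have to affect one diet group far more than the other while sparing its response to 1 M sucrose. That seems unlikely, so we can keep the mounting.

Next, does a 24-hour fast make both groups equally hungry? Diet can change fat and glycogen stores enough to shift responses this much. That would still be a real diet effect, but it determines where we look for the mechanism. Water satiation makes thirst a poor explanation, and the few exclusions argue against motor failure.

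So we take the difference in fructose responsiveness as real and ask whether hunger explains it. Let's run an ascending fructose series, roughly 1 mM to 1 M, after 0, 12 and 24 hours of fasting, measuring triglyceride and glycogen in siblings. If the diets give similar curves at matched reserves, we pursue hunger signalling. If the gap persists, we record from tarsal sugar neurons to separate altered sensation from central processing.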